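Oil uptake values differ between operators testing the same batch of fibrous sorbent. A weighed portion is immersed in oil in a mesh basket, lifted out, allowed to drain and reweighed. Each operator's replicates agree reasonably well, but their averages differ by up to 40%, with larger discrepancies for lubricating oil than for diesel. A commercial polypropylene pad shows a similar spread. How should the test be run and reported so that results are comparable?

Standardize the drainage step first. Much of the oil is held loosely between fibres, and viscous oil drains slowly, so each operator's timing and handling gives a repeatable but different result. The spread with polypropylene confirms that the method is responsible.

Use one written procedure, drawing on ASTM F726:

1. Fix the sample mass (say 1.00 g), packing, basket shape and mesh size.
2. Hold the oil at 23 ± 1 °C, since viscosity depends strongly on temperature.
3. Immerse for 15 minutes in excess oil, without pressing.
4. Hang the basket from a fixed hook for a timed 30 seconds, or 2 minutes for heavy oil. Do not shake, tilt or blot it.
5. Transfer it immediately to a tared dish, so later drips are counted.
6. Subtract the dry sample mass and the mass of an empty basket dipped and drained identically, then divide by the dry sample mass.

Report g/g as the mean and standard deviation of at least three replicates, with both timings, temperature, mesh, oil viscosity and density, and the polypropylene result. Adding a 15 minute drainage value shows how well the oil is retained.

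Have everyone try this on the pad first. If averages still differ by more than about 10%, watch each other's technique and lengthen the drain so that timing errors matter less.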